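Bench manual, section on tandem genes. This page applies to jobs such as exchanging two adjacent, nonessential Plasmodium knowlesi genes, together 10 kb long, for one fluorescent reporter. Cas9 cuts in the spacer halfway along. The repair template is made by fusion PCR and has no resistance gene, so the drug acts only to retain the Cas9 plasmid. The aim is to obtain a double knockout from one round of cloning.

1. Build at least 800 bp of homology per side. With ends 5 kb away, this can roughly quadruple the edited share relative to 400 bp, bringing it to around half.
2. Start with the central cut alone. Paired guides add work that is probably unnecessary, since unrepaired parasites generally die and even infrequent repair can account for many survivors.
3. Measure the fluorescent share after recovery, since the estimate is provisional and slow-growing knockouts will probably be rarer.
4. If it is near half, genotype 8-12 clones, which should leave spares.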